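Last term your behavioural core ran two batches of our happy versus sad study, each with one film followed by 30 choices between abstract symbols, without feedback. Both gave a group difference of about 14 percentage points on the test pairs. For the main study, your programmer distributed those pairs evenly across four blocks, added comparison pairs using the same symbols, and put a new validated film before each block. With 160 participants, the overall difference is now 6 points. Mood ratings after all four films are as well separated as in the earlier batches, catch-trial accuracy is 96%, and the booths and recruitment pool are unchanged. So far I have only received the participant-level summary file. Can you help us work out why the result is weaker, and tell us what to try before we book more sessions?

Most likely, our redesign diluted an effect concentrated in early choices. Fresh films can renew mood ratings while the effect on choices fades, possibly because the symbols become familiar. Fourteen points in block one and about three thereafter would average six.

1. Ask our programmer for trial-level data, and verify test-pair coding and that the summary excludes comparison pairs.
2. Plot the difference by block and previous symbol exposure. A strong start followed by decline supports dilution. Weakness from the outset suggests interference from comparison pairs, or optimistic earlier estimates.
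3. If it declines, put all test pairs after the first film, move comparison pairs later (where mood effects may be understated) and preregister block one as primary.
4. If you need later test blocks, pilot fresh symbols in each, with separate comparison symbols. Continued decline would suggest fatigue or discounting of repeated films.

Hold bookings until the reanalysis is done. The safest fallback is the original single film and 30 choices, powered for about 10 points.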